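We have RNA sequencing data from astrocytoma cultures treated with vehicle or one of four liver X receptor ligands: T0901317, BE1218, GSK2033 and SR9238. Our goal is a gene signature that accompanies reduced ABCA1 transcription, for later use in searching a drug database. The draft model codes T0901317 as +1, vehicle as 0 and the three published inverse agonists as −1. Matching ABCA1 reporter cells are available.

A ligand favours certain coregulator complexes, and those determine promoter output, so relatives sharing a label can act oppositely. Indeed, limited astrocytoma evidence has BE1218 partially activating the ABCA1 reporter and GSK2033 and SR9238 suppressing it. Coding all three −1 could corrupt your signature.

Measure the reporter under the sequencing conditions. Each signal equals baseline plus a ligand effect, so subtracting vehicle isolates direction. Dividing by the full agonist's effect sets the scale, giving 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Recode samples from these values, corroborate with LXRβ coactivator recruitment, and then fit the signature.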